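Evidence that a process has started tends to exaggerate how often it finishes. A Pseudomonas colony can clear milk agar with one secreted enzyme, yet lack a second that it needs to grow well on milk protein. Count the clear zones, and you overcount self-sufficient bacteria.

Similarly, a zinc-finger protein can carry a glowing tag and run at the right size, yet reveal no preferred DNA sequence in a binding selection. Making it in wheat germ extract helps, for unknown reasons. In each case, successes and failures look alike at the first inspection.

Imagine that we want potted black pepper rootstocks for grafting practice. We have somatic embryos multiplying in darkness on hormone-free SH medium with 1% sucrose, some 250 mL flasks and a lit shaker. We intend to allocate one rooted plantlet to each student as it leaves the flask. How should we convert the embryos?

We would be promising a finished product on first inspection, before later failures appear. A root is our clear zone or glowing tag. Simply raise the sucrose to 3%, and most embryos will produce one, but a weak one. Even with a charcoal rooting passage, about half the class would lose their plants.

What pepper happens to need is a change of sugar. Glucose produces thick taproots, and nearly all plantlets survive direct potting indoors. Put about 50 mg of embryos in 50 mL of hormone-free liquid SH with 3% glucose and no sucrose. Refresh at day 15, pot around day 30, and allocate after hardening.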